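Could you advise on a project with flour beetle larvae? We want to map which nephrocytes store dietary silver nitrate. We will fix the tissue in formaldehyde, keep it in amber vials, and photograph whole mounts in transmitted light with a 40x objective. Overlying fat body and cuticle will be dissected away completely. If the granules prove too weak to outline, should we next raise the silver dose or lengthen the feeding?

Most people would first blame overlying tissue for hiding the granules, but your dissection removes it.

I would look instead at the assumption that weak colour means little material. Some deposits change appearance when illuminated, so a specimen protected from light can hold plenty and show very little. In fixed Drosophila garland nephrocytes, silver inclusions can be yellowish and hard to see until UV turns them permanently brown. The probable explanation is conversion of silver compounds to the metal. If beetle inclusions behave likewise, your amber vials and transmitted light could leave them pale. Your map would omit cells that store silver, and heavier feeding might stress the larvae needlessly.

Before changing the diet, try exposing a spare mount deliberately. Focus in brightfield, take a picture, and open a warmed-up mercury lamp through the DAPI filter. About 10 seconds works in flies with a 100 W lamp, but beetles need their own test, so photograph after totals of 5, 10, 20 and 40 seconds. Treat tissue from larvae fed no silver identically.

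If my suspicion is right, brown granules should emerge only in the fed tissue. In that case, take the shortest time beyond which they stop darkening, and apply it to every field before photography, even fields that seem blank. Keep the objective, attenuation and field diaphragm unchanged, and avoid overlapping the exposed areas.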